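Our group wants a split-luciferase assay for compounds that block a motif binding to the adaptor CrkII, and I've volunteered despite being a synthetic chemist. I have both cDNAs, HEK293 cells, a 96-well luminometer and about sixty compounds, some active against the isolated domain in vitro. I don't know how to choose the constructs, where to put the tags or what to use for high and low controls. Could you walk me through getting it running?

I'd use NanoBiT, whose LgBiT and SmBiT fragments associate weakly and reversibly, so inhibitors can separate them. I'm assuming a proline-rich motif binding the first SH3 domain. A phosphotyrosine motif binds the SH2 instead and needs an active kinase in the cells.

1. Start with the domain your compounds were tested against, and keep full-length CrkII for confirmation, since it is autoinhibited. For the partner, use the motif with about 15 flanking residues on each side.
2. Put each tag at either end of each protein with a flexible linker of about 15 residues, giving eight pairings. Use the weak HSV-TK promoter, because overexpression makes inhibition harder to see.
3. Make nonbinding controls by mutating the motif's key prolines to alanine and using CrkII W169K, or R38K for the SH2.
4. Seed 15,000 cells per well in white plates. Next day, transfect 50 ng of each plasmid from a master mix. Ask a cell biologist to supervise your first round.
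5. After 24 hours, change to Opti-MEM, add Nano-Glo Live Cell substrate and read after about 10 minutes, at 0.5 to 1 second per well. Choose the pairing with the best wild-type to mutant ratio, ideally tenfold, and check that the mutant is expressed.
6. Use wild type with DMSO as the high control and mutant with DMSO as the low. Run a plate of both and aim for a Z′ above 0.5.
7. Screen in triplicate at 10 and 30 µM for two hours before adding substrate, with matched DMSO at 0.5% or less. Fill the edge wells with buffer.
8. Counterscreen against an unrelated NanoBiT pair and check viability, because luciferase inhibitors and toxic compounds look like hits. Run eight-point dose curves on the survivors.

If your in vitro actives fail, test them in lysate, where activity would point to poor permeability or efflux. If expression noise dominates, NanoBRET gives a steadier, ratiometric readout, but needs suitable filters.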